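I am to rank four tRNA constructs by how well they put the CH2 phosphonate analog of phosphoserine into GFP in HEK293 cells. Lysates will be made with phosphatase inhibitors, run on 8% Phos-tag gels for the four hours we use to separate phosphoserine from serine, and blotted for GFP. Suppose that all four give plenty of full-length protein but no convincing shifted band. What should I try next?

Dephosphorylation during lysis is the obvious worry, but this analog can't be hydrolysed, and the inhibitors are there anyway.

I am less comfortable with having inherited a separation tuned on two species and pointed it at a third. Conditions chosen to pull a close pair apart carry no promise for anything else, and a species that they spread thinly can pass for one that is absent. Here the close pair is serine and phosphoserine GFP, and the untested newcomer is the very thing I'm ranking by. I could underrate all four constructs and throw away a good one.

My instinct would be to run longer, since the phosphonate's higher second pKa suggests weak binding and a small shift. But analog-containing GFP can run far more slowly than either of the other forms, and long runs make its band diffuse. Nobody knows why, and the evidence is narrow, so I need standards for my site.

I'll make serine, phosphoserine and analog GFP in E. coli and load them beside each construct, grown with and without analog. I'll start at 25 mA for 100–120 minutes, keep the shortest run that gives a compact, separate analog band, and let the other two travel together. Then I'll blot the whole resolving gel and rank the constructs by upper / (upper + lower), counting only a high band that matches the standard and depends on added analog.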